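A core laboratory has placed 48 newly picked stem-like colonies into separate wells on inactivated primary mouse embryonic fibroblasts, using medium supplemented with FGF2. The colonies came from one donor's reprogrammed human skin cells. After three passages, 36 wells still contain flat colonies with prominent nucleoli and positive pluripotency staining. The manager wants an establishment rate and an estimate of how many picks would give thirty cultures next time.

These counts arise because each picked colony either keeps growing undifferentiated or is lost, under conditions shared by all wells. The success probability therefore reflects both the cells and their support.

An unsuitable support can dominate that probability. When chicken blastoderm is cultured in FGF2 with WNT inhibitors, primary mouse fibroblasts permit extensive differentiation, and STO feeders should replace them. Here the cells are human, for which primary mouse fibroblasts with FGF2 are a well-established system. The laboratory can keep its feeders and read the proportion in the usual way.

For n independent picks with success probability p, the likelihood of k successes is proportional to p^k × (1 − p)^(n − k). It is greatest at p = k/n, giving 36/48 = 0.75. The standard error is √[p(1 − p)/n], or about 0.06.

Since expected yield is np, thirty cultures require 30/0.75 = 40 picks on average. Picking about fifty leaves room for chance losses. The rate should be estimated afresh for another donor.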